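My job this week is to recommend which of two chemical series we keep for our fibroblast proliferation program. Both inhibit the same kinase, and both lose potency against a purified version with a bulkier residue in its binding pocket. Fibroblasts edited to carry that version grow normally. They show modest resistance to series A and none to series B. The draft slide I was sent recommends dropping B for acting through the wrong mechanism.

That recommendation assumes the edit changed only drug binding. A bulky gatekeeper could also halve activity, with another kinase keeping growth normal. If B inhibits that backup and A spares it, I could get this pattern even if both act on-target in unedited cells.

Before ranking them, I need drug-free phosphorylation of a separate substrate by equal amounts of mutant and wild-type enzyme. I also need both series tested against coexpressed relatives, especially those with small gatekeepers.

Then I will request full curves on parent and independent clones for B, a selective backup inhibitor, an unrelated drug, and a backup-sparing target inhibitor. A could fill that last role if its profile allows. I want mutant-to-parent EC50 ratios, with intervals from replicate log ratios tight enough to resolve 1.5-fold changes.

Hypersensitivity to the backup inhibitor, absent with the sparing and unrelated compounds, would make B's result confounded, without validating B. There is little direct evidence for such compensation, so I would check that restoring kinase activity removes the hypersensitivity. For now, the slide should call B's mechanism unresolved.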